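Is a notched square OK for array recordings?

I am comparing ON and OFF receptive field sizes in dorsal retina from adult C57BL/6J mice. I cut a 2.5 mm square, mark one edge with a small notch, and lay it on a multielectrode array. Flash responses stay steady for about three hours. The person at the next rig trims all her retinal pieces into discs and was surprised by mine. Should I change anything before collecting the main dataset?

Whether the outline affects a retinal recording depends on how readily the tissue turns a small injury into spreading depression. Bird retina does so easily. In chick, corners tend to start a wave of depolarisation that moves a few millimetres per minute and can suppress light responses over the entire piece. People working on it therefore round their pieces, use only areas that never folded, and sketch the orientation. That is a lesson from practice, with no controlled test of shapes behind it, and it may explain your neighbour's habit.

Your tissue is from mice, whose retina does not normally need this precaution. Keep the square and the notch. Extra trimming would cost you tissue and a useful landmark, and your steady responses give no reason for it. Carry on as usual:

1. Dark-adapt the animal and dissect under infrared light in your normal oxygenated medium.
2. Mark the orientation of the eye, open it, and remove the lens and vitreous.
3. Separate the retina from the pigment epithelium, handling it only at the margin.
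4. Cut your dorsal square with clean strokes, add the notch, and write down which edge it marks.
5. Place it flat on the array with the ganglion cells against the electrodes, and secure it in your usual way.
6. Perfuse with warm, oxygenated medium and let the spike amplitudes and firing rates settle.
7. Present a reference flash, run the receptive field stimulus, and repeat the flash at the end to check stability.
8. Sort the spikes, classify the cells as ON or OFF, and estimate field sizes in the same way for both groups.

As with any preparation, leave out cells on visibly torn or crushed tissue. If you later move to chick retina, that will be the time to give up corners and notches.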